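# Impatiens bud clusters express a transgene after six or seven days with Agrobacterium, but not after one or two

Some plant tissue that looks untransformable after a brief co-culture with Agrobacterium responds to a longer one. In vitro multiple bud clusters of *Impatiens walleriana* show no expression of a green fluorescent protein (GFP) marker after one or two days of co-culture, whereas six or seven days gives expression in roughly 30% of explants. Three or five days appears to give only a few fluorescent shoots. Borrowing the customary two or three days can therefore make a workable method look like a failure. Why these clusters need longer is unknown.

Co-cultivate them for six days before starting selection. Seven days works about as well, and a benefit beyond that isn't established.

The usual reason to stop early is that bacteria can overgrow and kill the tissue. A workable way to run the long co-culture is on barely damp filter paper without agar. Immerse clusters about 5 mm across for 30 minutes in bacteria at an OD600 of 0.5, in half-strength MS medium with 30 g/L sucrose and 0.2 mM acetosyringone at pH 5.4. Pipette off the suspension and place the clusters in a 100 mm dish on filter paper dampened with 40 µL of inoculation medium. Keep them at 24°C in darkness, watching for drying and overgrowth. This combination appears to keep the bacteria under control, but the protection may come partly from the clusters themselves, so don't count on the paper to protect other tissues.

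Then transfer the clusters to shoot induction medium with 250 mg/L carbenicillin to suppress the bacteria and, for a kanamycin-resistance construct, 50 mg/L kanamycin. Pick out the fluorescent shoots, then elongate and root them under selection. Fluorescence alone does not prove integration, and the full procedure yields independent transgenic plants, confirmed by Southern blot, from about one explant in ten.

Whether longer co-culture helps other explants or species isn't established, and nodes cut from impatiens seedlings can rot within days of inoculation. If another tissue stays healthy but transforms poorly, split one small inoculated batch between three and six days on identical damp paper. Four weeks after inoculation, compare the fraction of starting explants with living fluorescent growth, counting those lost to overgrowth or drying as failures.

Where a short co-culture already works, keep it. For *I. walleriana* bud clusters, start with six days on barely damp filter paper.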